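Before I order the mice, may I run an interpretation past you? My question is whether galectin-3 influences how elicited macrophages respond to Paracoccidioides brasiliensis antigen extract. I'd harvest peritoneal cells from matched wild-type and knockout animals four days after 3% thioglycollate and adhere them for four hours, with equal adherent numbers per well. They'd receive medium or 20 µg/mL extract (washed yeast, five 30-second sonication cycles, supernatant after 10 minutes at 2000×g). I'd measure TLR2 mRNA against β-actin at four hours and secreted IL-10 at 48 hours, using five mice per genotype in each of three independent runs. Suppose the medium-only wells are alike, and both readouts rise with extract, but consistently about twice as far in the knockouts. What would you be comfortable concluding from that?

Let's start with what we measure: TLR2 transcript relative to actin, and IL-10 accumulated in the medium. If galectin-3 made no difference, both genotypes should rise together. Could unequal cell numbers fake the gap? We would need roughly twice as many responding knockout cells, yet adherent numbers and baselines match. Later survival differences could affect IL-10, but would hardly explain a normalised transcript difference at four hours.

Next we consider the stimulus. Sonication releases internal components and wall fragments, so whole yeast might give a different result. That would matter for a claim about infection, but our question concerns the extract, and both genotypes receive the same material. Trace endotoxin could also drive these readouts, though it would have to supply much of the stimulation to change our reading. Nothing here suggests that, and an endotoxin check on the batch is easy.

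We can comfortably conclude that galectin-3 deficiency makes thioglycollate-elicited macrophages respond to this extract with about twice the TLR2 mRNA induction and IL-10 secretion, consistent with galectin-3 normally restraining both. We haven't shown that TLR2 drives the IL-10, or whether galectin-3 acts during stimulation or earlier as the cells develop. The design answers your question, so order the mice.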